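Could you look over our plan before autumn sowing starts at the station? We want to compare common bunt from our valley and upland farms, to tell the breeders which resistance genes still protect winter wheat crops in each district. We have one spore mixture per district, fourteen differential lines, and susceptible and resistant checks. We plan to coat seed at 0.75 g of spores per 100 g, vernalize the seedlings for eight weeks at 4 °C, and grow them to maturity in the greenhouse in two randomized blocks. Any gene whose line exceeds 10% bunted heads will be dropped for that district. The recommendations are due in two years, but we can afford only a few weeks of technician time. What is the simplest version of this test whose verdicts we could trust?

What must these verdicts predict? They must predict protection in farm crops, so I need to ask whether a greenhouse score would fall on the same side of 10%.

What sets that score? The fungus must reach the growing point before the seedling outgrows or contains it. Heavy inoculum and prolonged cold can favour the fungus, and expression of some bunt resistance depends on temperature. I therefore see a risk that eight weeks at 4 °C followed by greenhouse growth would condemn a gene that holds in the field. Warm germination before chilling could instead let plants escape.

Would the checks expose this? The susceptible check would reveal escape, but a strongly resistant check could stay clean while more sensitive genes failed. Extra greenhouse blocks would only repeat the bias.

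Should I worry about the mixtures or dose? Mixtures suit a district-level question, although rare virulence may be missed. The dose is severe, but it guards against escape, and lowering it would not make the greenhouse represent either district.

Is a field test affordable? I think so. Winter does the vernalizing, pot care disappears, and labour falls mainly at sowing and scoring. Fourteen lines and two checks in two blocks make 16 × 2 = 32 rows per district, and the deadline should allow a second season.

I would therefore sow the inoculated seed this autumn in short field rows in each district, using its own mixture, once the soil has cooled to about 5–10 °C, and score at least 100 heads per row. I expect clear failures and clearly effective genes to separate, and am fairly confident this will predict farm performance better. I would accept a trial only if the susceptible check exceeds roughly 50% bunt, and repeat failed trials or borderline lines next autumn before dropping a gene.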